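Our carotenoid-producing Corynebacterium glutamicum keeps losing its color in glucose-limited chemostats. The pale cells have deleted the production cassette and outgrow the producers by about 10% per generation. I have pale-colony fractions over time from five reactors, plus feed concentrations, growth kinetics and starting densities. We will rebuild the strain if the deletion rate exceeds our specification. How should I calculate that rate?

The standard Wright–Fisher fit would capture that advantage yet probably overshoot your deletion rate three- to fivefold, with credible limits excluding the real value. Matching effective population size won't help, and the fit will look convincing because the rate compensates for timing errors.

Instead, simulate each reactor from inoculation, including glucose balance and random divisions, washouts and deletions, and infer the rate from those simulations. To keep Wright–Fisher, run it on simulated reactors with preset rates and divide out its overshoot. My range is only loosely established, so calibrate before rebuilding anything.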